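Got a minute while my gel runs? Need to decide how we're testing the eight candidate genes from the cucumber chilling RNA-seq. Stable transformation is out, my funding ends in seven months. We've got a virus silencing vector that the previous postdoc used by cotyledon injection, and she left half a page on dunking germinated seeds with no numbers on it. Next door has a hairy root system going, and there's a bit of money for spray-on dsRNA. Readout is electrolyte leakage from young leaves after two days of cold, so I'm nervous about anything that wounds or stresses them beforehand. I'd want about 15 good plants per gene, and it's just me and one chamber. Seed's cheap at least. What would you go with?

I'd use the virus on germinated seeds. It scales well for one person and leaves the assay leaves unwounded. Hairy roots won't silence your leaves reliably, and dsRNA uptake is too erratic for a screen.

Spend the first month on a PDS pilot, with 15 to 20 seeds each for soaking, vacuum and her cotyledon injection, while you clone the eight fragments. Start with peeled sprouts with roughly 1 cm radicles and Agrobacterium in 10 mM MES, 10 mM MgCl2 and 200 µM acetosyringone. Soak at OD600 0.4 for 24 hours in the dark at 20 to 23°C, radicles partly exposed. Denser suspensions can silence far fewer plants in a soak that long, and cucumber's optimum is uncertain, so add dishes at 0.2 and 0.6. For vacuum, use 0.8 for five minutes and keep them dark overnight. Then grow at 23 to 25°C. If neither method bleaches at least half the plants, use injection, which also spares the true leaves.

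Then run two or three genes per batch, inoculating about 30 seeds each to get your 15. Every batch needs a few PDS plants to show which leaf to sample, untreated plants, and a vector control with a neutral insert, because infection itself can change leakage. Randomise positions, include unchilled samples, and check knockdown in chilled tissue.

With one chamber, chilling will hit everything inside, so run batches back to back or borrow a lit shelf for growing. Three five-week batches should leave time to repeat your best hits with a second fragment.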